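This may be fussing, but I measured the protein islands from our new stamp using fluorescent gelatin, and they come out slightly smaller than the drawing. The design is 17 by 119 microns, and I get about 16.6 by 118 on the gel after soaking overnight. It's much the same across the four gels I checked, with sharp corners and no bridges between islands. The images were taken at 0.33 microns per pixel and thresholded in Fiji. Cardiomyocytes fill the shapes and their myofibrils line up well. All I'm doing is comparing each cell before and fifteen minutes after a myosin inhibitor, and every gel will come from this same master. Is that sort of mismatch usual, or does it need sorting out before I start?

That mismatch is quite usual, and you can go ahead. You're out by 0.4 microns in width and 1 micron in length, or about one and three pixels. Threshold choice can shift each edge by a pixel, and PDMS typically shrinks by around 1% on curing. Your aspect ratio is still essentially 7:1, and since each cell is its own control, a consistent offset won't affect the comparison. Just report the measured dimensions in your methods.

Your effort is better spent on the drug addition itself.

1. Run vehicle controls with the same timing, adding prewarmed solution gently, because a small temperature change alters beating.

2. Pace if you can, usually at 1 Hz or just above the spontaneous rate, so that rate changes don't masquerade as force changes.

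3. Save stage positions and revisit the cells in the same order, keeping the list short enough that all are recorded close to fifteen minutes.

4. If the inhibitor is blebbistatin, avoid blue light, which inactivates it and makes it phototoxic. That includes the excitation for green fluorescent gelatin, so find your cells in red-filtered transmitted light or use para-aminoblebbistatin.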